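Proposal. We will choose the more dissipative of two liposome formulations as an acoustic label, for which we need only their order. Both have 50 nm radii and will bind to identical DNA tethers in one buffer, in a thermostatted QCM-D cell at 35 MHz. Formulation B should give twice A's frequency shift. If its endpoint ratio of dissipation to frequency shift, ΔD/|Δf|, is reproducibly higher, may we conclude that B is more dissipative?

Review. Temperature drift is the usual objection, but the cell is thermostatted. I also considered the unequal denominators, since a reference that outgrows its expected role can manufacture or conceal a difference. In immunology, dividing a displayed protein fragment by its total carrier understates an increase when the carrier rises too.

For tethered particles, ΔD grows roughly as |Δf|^0.85, so heavier binding lowers the ratio. That will occur here, costing B about 10%. To produce a false winner, however, the bias must favour the formulation that wins, and this one favours A. If B comes out ahead despite binding more, its lead at equal frequency shift could only be larger.

The conclusion would therefore stand. As the size of the lead isn't wanted, compare the endpoint ratios as proposed, and select B if its ratio is higher.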